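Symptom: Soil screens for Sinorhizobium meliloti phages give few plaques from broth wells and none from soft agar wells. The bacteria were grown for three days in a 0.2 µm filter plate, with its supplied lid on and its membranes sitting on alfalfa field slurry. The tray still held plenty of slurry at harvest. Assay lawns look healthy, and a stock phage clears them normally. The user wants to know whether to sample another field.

The usual response is to collect more soil or give the cultures more air, but neither corrects liquid loss from the wells. Slurry beneath a membrane does not reliably keep a loosely covered well full. Broth yields fall, and recovery from agar can fail entirely.

Remedy:

1. Compare the remaining well volumes with what you loaded.
2. Set up the same soil again, with the underdrain off and hosts in broth and 0.5% agar containing 1 mM CaCl2.
3. Most importantly, rub adhesive PCR film down around each well, sparing the membranes. Cut no vents. Phage entry needs no wicking, and aerobes can support enrichment under film.
4. Incubate on the slurry, shaking gently, in a covered tray closed with Parafilm.
5. Confirm that the volumes held before scoring plaques.

Avoid breathable film unless you validate it, since it permits both evaporation and drainage, and either could be responsible. Not every host has been tried under a seal. If yours grows poorly, add your stock phage to the reservoir at 10^6 PFU/mL and check that well titres rise far above the reservoir's.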